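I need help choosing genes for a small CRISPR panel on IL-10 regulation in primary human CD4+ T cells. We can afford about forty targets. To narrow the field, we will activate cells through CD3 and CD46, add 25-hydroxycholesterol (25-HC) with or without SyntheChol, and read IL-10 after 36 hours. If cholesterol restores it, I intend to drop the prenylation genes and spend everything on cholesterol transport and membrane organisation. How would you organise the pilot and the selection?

That rescue cannot justify dropping the prenylation genes. In your system, SyntheChol added with 25-HC restores SREBP-2 target transcripts together with IL-10. The rescued cells are expressing the synthesis pathway again, so you have not shown that they manage without its intermediates. You could exclude the very branch you are looking for. I would organise the pilot as follows.

1. Split each donor's cells among vehicle, 2 µM 25-HC, SyntheChol and both. Use plate-bound anti-CD3 (2 µg/ml) and anti-CD46 (5 µg/ml), in RPMI with 10% FBS and IL-2 (50 U/ml).

2. At 36 hours, take supernatant for IL-10 and cells for RNA. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, relative to the donor's vehicle. The combined condition matters most, because bypass requires continued repression there. Expect the transcripts to recover instead.

3. Follow that recovery by testing 25-HC with the carrier lacking cholesterol. Whether cholesterol interferes with 25-HC's action or the supplement keeps it out of cells is unsettled. Rescue by carrier alone would remove your reason for favouring cholesterol genes.

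4. Impose a separate block with 5 µM atorvastatin, with and without 250 µM mevalonate. The statin lowers IL-10 in these cells and mevalonate prevents the fall. This establishes a need for the pathway without naming the product.

5. Ask which product substitutes under the statin by adding cholesterol, farnesyl pyrophosphate or geranylgeranyl pyrophosphate in separate wells. Cholesterol rescue here would be much better grounds for your proposed emphasis.

6. Treat otherwise unblocked cells with prenyltransferase inhibitors and read IL-10, to probe that side branch directly.

Keep both the prenylation and the cholesterol-handling genes on the draft list. Hold the guide order until steps 5 and 6 are complete, and divide the forty places according to those results.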